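Set the finishing time by the quickest performers, and you will record the slower ones as having failed.

Plant engineers risk this when they harvest leaves as soon as a fluorescent marker glows brightest, around day four. Genes for making bioplastic can seem useless then, probably because the product gathers slowly. A second delivery of the genes and a harvest on day thirteen give measurable plastic.

Microbiologists risk it when they look for antibiotic-resistant E. coli after two days. That suffices for most drugs, but mutants resisting sulfonamides grow at a crawl while exposed, and plates need about a week. In both fields, an empty result can mean "not yet".

Now take a choice in neuroscience.

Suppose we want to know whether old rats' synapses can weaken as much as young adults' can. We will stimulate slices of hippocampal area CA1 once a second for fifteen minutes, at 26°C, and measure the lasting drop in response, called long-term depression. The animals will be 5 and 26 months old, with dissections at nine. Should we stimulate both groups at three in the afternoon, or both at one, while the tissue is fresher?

One o'clock is the early harvest, and the old tissue is the slow-growing colony. Choosing it invites us to announce that age has halved an ability which is probably just late in arriving. There is one difference: the extra hours belong before stimulation, so watching the response for longer is no substitute.

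Choose three o'clock. This form of depression takes hours after slicing to reach full strength, and longer in aged tissue, for reasons still unproven. Four hours in, old slices show half the young response or less, however carefully times are matched. At six, the difference is small.

Keep slices oxygenated at 28–30°C and begin stimulation 5–7 hours after dissection. Because those timings rest on limited evidence, first test separate slices across the day and confirm that both ages have levelled off in your chosen window.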